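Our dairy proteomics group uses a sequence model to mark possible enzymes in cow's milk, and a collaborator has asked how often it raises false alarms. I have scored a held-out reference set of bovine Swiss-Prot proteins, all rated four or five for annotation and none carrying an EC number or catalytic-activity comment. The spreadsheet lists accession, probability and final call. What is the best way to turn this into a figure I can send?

Add a column stating what each protein is known to do. Your rating reflects the amount of annotation, and your filter can admit enzymes described only by name, family or Gene Ontology. Correct calls on those would be counted as false alarms.

1. Hide the model's columns and download current records for all accessions, including qualifiers and cautions.
2. Resolve inhibitors, inactive homologs and regulatory subunits first. Alpha-lactalbumin, for example, resembles lysozyme but is the regulatory subunit of lactose synthase.
3. Enter "enzyme" where catalysis is explicitly annotated, "likely enzyme" where it is only implied, "nonenzyme" where a noncatalytic role is supported and unopposed, or "uncertain". Spot-check each category.
4. Unhide the predictions and compare counts, mean probabilities and call rates by category. A surplus of calls in the enzyme categories suggests mislabeled references.

Send the rate for supported nonenzymes, the rate after adding uncertain proteins, and the whole-sheet rate, explaining that the last may overstate the error. Mention that annotations inferred from homology can be wrong in the same way as the model.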